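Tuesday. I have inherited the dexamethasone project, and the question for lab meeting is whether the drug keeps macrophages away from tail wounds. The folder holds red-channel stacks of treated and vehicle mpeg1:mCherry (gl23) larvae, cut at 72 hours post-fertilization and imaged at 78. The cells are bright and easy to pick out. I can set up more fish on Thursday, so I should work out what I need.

These stacks cannot settle it. Some neutrophils glow red in gl23, so I would overcount macrophages, and a drop with dexamethasone might just mean fewer neutrophils.

Thursday's cross must be to mpx:GFP (i114). Going slice by slice, I will call anything evenly red and green a neutrophil. My macrophages are the other red cells, even those holding green debris. Perhaps a seventh of all labeled cells will have both colors, although very few would with the color-swapped reporters. That figure is not well established, so I will measure it in both arms.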